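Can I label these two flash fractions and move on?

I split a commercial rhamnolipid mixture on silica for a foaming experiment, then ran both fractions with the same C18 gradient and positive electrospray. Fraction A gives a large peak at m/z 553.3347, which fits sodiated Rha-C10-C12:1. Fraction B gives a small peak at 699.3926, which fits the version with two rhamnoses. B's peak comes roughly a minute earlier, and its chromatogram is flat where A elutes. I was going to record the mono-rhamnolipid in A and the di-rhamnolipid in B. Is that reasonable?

An LC-MS signal is produced in two stages: the column sets when a molecule arrives, and the source then determines which ions it gives. Anything created during ionization therefore appears at the retention time of its starting material.

With rhamnolipids, that matters when a faint two-sugar ion sits exactly under a strong one-sugar peak. The source can apparently transfer rhamnose onto intact molecules, so even a perfect mass match could then be misleading. That explanation rests on limited evidence, and you would test it by injecting pure mono-rhamnolipid at a similar concentration.

Your heavier ion, however, comes from a separate fraction with nothing at the mono-rhamnolipid's retention time. It also has its own earlier peak, just where a di-rhamnolipid is expected on C18. The compound in A cannot account for it, however small the signal is.

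So yes, record the mono-rhamnolipid in A and the di-rhamnolipid in B. Check the chains by MS/MS as you normally would, keep the word "putative" until you have a standard or NMR, and go ahead with your foaming experiment.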